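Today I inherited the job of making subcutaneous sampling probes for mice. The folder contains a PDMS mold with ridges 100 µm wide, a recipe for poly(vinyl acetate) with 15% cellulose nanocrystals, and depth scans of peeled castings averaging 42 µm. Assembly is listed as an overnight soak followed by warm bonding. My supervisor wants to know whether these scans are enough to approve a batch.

I can't approve it, because the scans precede the step that flattens the channels. With casting alone, I should expect only about 10–20 µm to remain after bonding.

So I need to keep the film on its mold after the week of vacuum drying at 60 °C, and press both between PTFE sheets for one hour at 90 °C. I'll cool it before peeling and press the cover on its own slab. Since no pressure is established, I'll work upward until test pieces survive assembly. That means a night in deionized water at 20 °C, then 15 minutes of bonding at 50 °C.

Will pressing be enough inside an animal? Probably not at this width. Wet film is rubbery, and a 100 µm roof can adhere to the floor even after pressing. I'll order 50 µm ridges. Support for that width is limited, so I must confirm lasting flow with our cover thickness.

My approval will rest on bonded cross-sections, plus a submerged air test in which each probe bubbles only from its outlets.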